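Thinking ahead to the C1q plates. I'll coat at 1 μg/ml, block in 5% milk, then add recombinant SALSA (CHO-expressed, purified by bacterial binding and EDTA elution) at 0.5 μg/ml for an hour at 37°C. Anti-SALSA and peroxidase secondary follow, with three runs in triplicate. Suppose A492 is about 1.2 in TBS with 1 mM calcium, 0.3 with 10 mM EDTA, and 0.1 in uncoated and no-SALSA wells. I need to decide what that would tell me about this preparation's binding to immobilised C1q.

Following the SALSA molecule, I start in the CHO cell, where it is folded and given hamster glycans. These could alter its binding relative to native human SALSA, but my question concerns this preparation, so that only limits how far I generalise. Its capture on bacteria also selects for molecules able to bind a ligand.

It then loses calcium during EDTA elution. Could it reach the plate still stripped, or bring enough chelator to cancel the added calcium? Carryover would need to approach 1 mM after dilution to 0.5 μg/ml, and that would make the two conditions look alike. A reading of 1.2 against 0.3 tells me it regains calcium and remains active during the hour at 37°C.

In the well, it meets milk proteins as well as C1q, and then sits through washes and antibody incubations. It might stick to the block, or C1q might capture the detection antibodies directly. However, the uncoated and no-SALSA wells both read 0.1, so neither route explains the signal.

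Subtracting that background leaves 1.1 with calcium and 0.2 with EDTA, a fall of about 80%. I would conclude that this preparation binds immobilised C1q in a largely calcium-dependent way. The small remainder may be calcium-independent binding, although absorbance need not scale exactly with the amount bound. Since both proteins bind calcium and both experience the EDTA, I couldn't say which one needs it, and I wouldn't infer an affinity or binding to C1q in solution.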